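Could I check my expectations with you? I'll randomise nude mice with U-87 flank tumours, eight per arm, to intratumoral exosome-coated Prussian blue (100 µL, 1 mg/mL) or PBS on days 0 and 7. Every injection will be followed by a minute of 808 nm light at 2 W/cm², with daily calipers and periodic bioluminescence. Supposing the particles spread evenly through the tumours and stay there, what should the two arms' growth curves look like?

Prussian blue absorbs strongly at 808 nm, and you're putting 100 µg directly into each tumour. A minute at 2 W/cm² delivers 120 J/cm², so a small tumour intercepts a few tens of joules. With particles throughout it, I'd roughly estimate heating to around 50 °C or above, enough to kill much of the tissue. Since they stay put, the second exposure should heat at least as well.

Could the light do that by itself? Unpigmented tissue absorbs weakly at this wavelength, so over one minute I'd expect several degrees of warming, generally too little and too brief to ablate a tumour or burn the skin badly. Your PBS mice also get the same illumination and injection volume, so any modest effect of either is shared and can't explain a gap between the arms.

The calipers may lag at first, because swelling and scabbing add apparent volume, while bioluminescence should fall promptly. Any surviving cells are most likely to be at the deep edge, where the light is weakest.

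So expect the PBS curve to climb steadily, much as untreated U-87 would. The particle curve should flatten or fall within days of the first treatment, drop further after day 7, and stay well below the control. Some tumours may disappear, while any with a surviving rim will regrow later.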